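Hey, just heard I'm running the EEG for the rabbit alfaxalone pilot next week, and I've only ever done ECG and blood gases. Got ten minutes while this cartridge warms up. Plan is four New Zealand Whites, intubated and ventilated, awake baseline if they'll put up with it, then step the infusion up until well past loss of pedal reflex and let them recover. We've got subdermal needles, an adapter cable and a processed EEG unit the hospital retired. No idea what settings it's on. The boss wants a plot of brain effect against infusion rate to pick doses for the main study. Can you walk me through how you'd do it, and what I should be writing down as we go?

I'd plot suppression ratio and spectral edge against rate, since the unit's human depth index isn't validated in rabbits. Test raw export beforehand, including artifact and muscle activity readings. Some units can flag suppression, the near-flat stretches expected at depth, as artifact. Yours may not, but check the raw trace before dropping flagged minutes.

- After lidocaine cream, place needles frontally and occipitally, with ground on the neck. Aim below 5 kΩ, with filters around 0.5 to 70 Hz.
- Record five quiet baseline minutes before induction.
- Hold four or five rates for 15 to 20 minutes each, analyzing the last five before pinching. Continue through recovery.
- Log settings, synchronized times, rates, boluses, reflexes, movement, pressure, SpO2, CO2 and temperature.

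Plot each rabbit separately. Alfaxalone may still be accumulating, so bank plasma at each step if you can.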